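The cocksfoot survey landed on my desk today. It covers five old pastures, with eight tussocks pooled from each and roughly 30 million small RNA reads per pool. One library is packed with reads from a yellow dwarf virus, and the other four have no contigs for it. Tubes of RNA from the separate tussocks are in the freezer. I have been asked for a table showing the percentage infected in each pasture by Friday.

What catches my eye is that these are small RNAs from long-lived plants. The host's silencing machinery makes those molecules, so their number reflects its response as well as the virus load. Eight infected tussocks could give next to nothing. Dividing the big library's signal by eight would tell me nothing about what I could detect in another pasture.

Perhaps old infections are weakly silenced, though that explanation is unproven. I can at least check whether infections were missed here. I'll match primers to our assembly and run RT-PCR on all five pools with positive and negative controls, sequencing the bands and re-extracting any surprises. For each pool that amplifies, I'll test all eight tubes. The table gets positives over plants tested, with a binomial interval.

Where the assays conflict, I'll plot read lengths. Plentiful 21–22 nucleotide reads across the genome suggest active silencing, but a scatter of mixed lengths can also accompany infection.

If Friday comes first, I'll write "at least one infected" for one pasture and "not detected by small RNA sequencing; number infected undetermined" for four.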